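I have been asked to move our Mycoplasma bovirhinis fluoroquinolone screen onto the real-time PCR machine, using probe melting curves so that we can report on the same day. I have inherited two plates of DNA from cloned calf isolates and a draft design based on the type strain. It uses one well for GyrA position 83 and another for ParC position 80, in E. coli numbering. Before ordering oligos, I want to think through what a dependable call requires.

Field isolates often carry a divergent parC′ beside parC, and Ser80 may change only in parC′. My parC well would then melt as wild type and falsely reassure me. I therefore need a third well for every isolate, with parC′-specific primers and a probe designed from field genomes and verified by sequencing. I will flag low susceptibility when GyrA Ser83 and either homolog's Ser80 are substituted. The evidence is an association from Japan, so I will measure minimum inhibitory concentrations on a subset, including unflagged isolates and those flagged through parC′ alone.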